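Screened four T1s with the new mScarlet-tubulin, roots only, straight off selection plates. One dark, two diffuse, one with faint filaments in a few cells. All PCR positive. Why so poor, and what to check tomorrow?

Most likely this is ordinary T1 variation, made worse by looking at stressed roots. Insertion sites give very different expression, roots often show a large soluble pool of tagged tubulin, and PCR only proves that the amplified fragment is present. Four plants are too few to condemn the construct, and the faint filaments suggest it can incorporate.

Tomorrow I would do the following:

1. Look at the cotyledon, petiole or upper hypocotyl epidermis of the same plants, just beneath the outer wall. Clear arrays there point to a tissue problem. Mount gently with a spacer so you can recover the seedlings.
2. Put a proven microtubule line alongside, ideally a red one. Use 561 nm excitation, roughly 575 to 630 nm collection, 1 Airy unit and a high-NA water lens. If that is poor too, fix the imaging first. Include wild type to judge autofluorescence.
3. Compare brightness at fixed settings. Bright and diffuse suggests excess or poorly incorporating protein, dim and diffuse may just be too little signal, and dark suggests silencing or an incomplete insert.
4. Move the plants to medium without selection, then recheck new root growth in three to five days. Improvement points to selection stress.
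5. Check the plasmid sequence for frame, linker and tag position. An N-terminal tag is the usual choice for plant tubulins. Note the isotype too. In Arabidopsis, wild-type GFP-TUB4 labels shoot microtubules but stays cytosolic in roots, so if yours is TUB4 and does the same, more transformants are unlikely to help.

Also sow enough seed to screen 20 to 30 more T1s. Keep five or so with clear filaments in the tissue you need and normal growth, rejecting any with twisted organs or skewed roots, which indicate disturbed microtubules. Keep your faint plant too, and make the final choice in T2 seedlings grown without selection, favouring families that segregate 3:1.

If twenty or so expressing lines are all diffuse while the control looks good, rebuild with TUB6 under UBQ10 or its own promoter, or request an established mCherry-TUA5 line. If this is Arabidopsis and only roots fail, stop at about ten lines and make the rebuild native-promoter TUB4 with Thr166 changed to alanine (T166A). This greatly improves root incorporation of GFP-TUB4, possibly by preventing phosphorylation. Confirm that it works with mScarlet, and compare with an independent marker before measuring dynamics.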